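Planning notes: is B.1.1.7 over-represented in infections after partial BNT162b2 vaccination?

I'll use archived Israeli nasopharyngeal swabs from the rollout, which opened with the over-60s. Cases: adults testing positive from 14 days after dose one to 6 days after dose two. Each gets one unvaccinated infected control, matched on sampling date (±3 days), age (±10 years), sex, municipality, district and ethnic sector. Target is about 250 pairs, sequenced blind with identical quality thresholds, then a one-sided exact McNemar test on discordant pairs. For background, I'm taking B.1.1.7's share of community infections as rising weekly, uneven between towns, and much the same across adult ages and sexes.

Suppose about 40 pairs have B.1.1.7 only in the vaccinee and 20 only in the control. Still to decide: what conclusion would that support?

Sequencing reports which lineage an already infected person carries. If partial vaccination acted equally on all lineages, discordant pairs should split about evenly, around 30 to 30. A split of 40 to 20 gives a matched odds ratio of 2, with a one-sided exact p of about 0.007 and a rough 95% interval of 1.1 to 3.6.

Residual age differences might seem able to produce that excess, since vaccinees will probably be somewhat older than their controls. However, age must also predict lineage to confound the comparison, and B.1.1.7's share is taken to be much the same across adult ages. Doubling the odds over a gap of a few years would need a steep gradient, so age is not a credible explanation.

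Date and place do predict lineage, but both are closely matched. Even if the odds of B.1.1.7 doubled weekly, sampling every vaccinee a full three days later would give an odds ratio of only about 1.35. Actual gaps will be smaller and run both ways.

Lower viral loads in vaccinees could cause more sequencing failures. B.1.1.7 is identified from many mutations under identical quality thresholds, however, so weak samples should mainly cost pairs. A false twofold association would need substantial losses that depend on both lineage and vaccination, which nothing here suggests.

The result would support over-representation of B.1.1.7, at roughly twice the odds, among infections from 14 days after dose one to 6 days after dose two. This is consistent with partial vaccination protecting less well against B.1.1.7 than against the other circulating lineages taken together. It does not measure absolute vaccine effectiveness or describe protection after the full course takes effect.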